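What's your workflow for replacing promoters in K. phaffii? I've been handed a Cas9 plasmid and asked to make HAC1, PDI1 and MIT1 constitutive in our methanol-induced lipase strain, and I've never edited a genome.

I'd add constitutive extra copies for these three, which preserves native regulation. HAC1 needs this because its mRNA requires stress-induced splicing, so you should express the spliced version. Native MIT1 rises sharply on methanol, so swapping its promoter even for GAP can leave too little Mit1, weakening AOX1 induction and slowing growth. For the extra copies, use the GAP promoter for PDI1 and weaker ones for HAC1 and MIT1. Excess Hac1 can slow growth, and Mit1 can switch on lipase before induction.

The workflow is the same for an insertion or a true swap. Check that your plasmid has a guide cassette and a marker your strain lacks, as zeocin resistance is often taken. Use CHOPCHOP to choose two or three guides at a published neutral site or, for a swap, within about 200 bp upstream of the start codon. Build a donor with 1 kb homology arms around the cassette or new promoter, making sure the edit destroys the guide site.

Electroporate about 200 ng of circular Cas9 plasmid with 1 to 2 µg of linear donor (2 mm cuvette, 1.5 kV). Recover for three hours in YPD with sorbitol, then select for three days at 30 °C. Screen about 24 colonies across both junctions, sequence positives, and lose the plasmid by streaking without selection. End joining dominates in this yeast, so if none is correct, put a marker in the donor.

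Make each change separately, starting with PDI1, and compare growth and lipase activity in three clones against the parent before combining the winners. If you must replace native MIT1, the dose needed is uncertain, so test one and two GAP-driven copies on methanol, also checking formaldehyde clearance with Nash reagent.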